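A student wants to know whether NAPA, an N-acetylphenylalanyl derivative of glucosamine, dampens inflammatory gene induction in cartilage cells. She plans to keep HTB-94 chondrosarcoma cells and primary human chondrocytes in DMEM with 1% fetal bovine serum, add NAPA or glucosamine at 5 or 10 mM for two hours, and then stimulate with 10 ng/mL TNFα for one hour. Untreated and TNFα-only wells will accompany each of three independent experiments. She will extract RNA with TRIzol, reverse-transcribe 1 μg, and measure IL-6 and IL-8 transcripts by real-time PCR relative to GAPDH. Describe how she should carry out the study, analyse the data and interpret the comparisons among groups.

If this study misled despite a clean baseline and strong TNFα induction, the fault would probably lie in something peculiar to the compound-treated wells. One candidate is nonspecific stress from millimolar additions. However, 10 mM glucosamine hydrochloride adds only roughly 20 mOsm to medium above 300 mOsm, and equilibrated DMEM buffers most of its acidity. With neutralised stocks and only three hours of exposure, injury sufficient to mimic substantial suppression is unlikely.

The other candidate is normalisation, since glucosamine affects glucose metabolism and GAPDH is glycolytic. A false twofold suppression would require this abundant, long-lived transcript to double within three hours. That is unlikely, and with a fixed 1 μg of RNA it would appear as a one-cycle shift in raw GAPDH Ct.

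The plan can therefore proceed. For each cell type, she should run untreated, TNFα-only and the four pretreatment groups at matched density and vehicle volume, using early-passage primary cells. The compounds should remain present during the hour of stimulation, which is long enough to induce both transcripts. She should then lyse directly in TRIzol, reverse-transcribe equal RNA amounts and amplify with validated primers. For each gene, she should subtract GAPDH Ct from target Ct and analyse these ΔCt values by ANOVA blocked by experiment, separately for each cell type. Fold changes are two raised to the power of −ΔΔCt.

TNFα-only versus untreated establishes induction. Each pretreatment versus TNFα-only, with Dunnett's correction, tests dampening, and NAPA versus equimolar glucosamine compares their effects. Lower IL-6 and IL-8 with NAPA, especially if greater at 10 mM, would show that it dampens early induction of these genes, while agreement in primary chondrocytes would extend the finding beyond the tumour line. Mechanism and cytokine secretion would remain separate questions.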